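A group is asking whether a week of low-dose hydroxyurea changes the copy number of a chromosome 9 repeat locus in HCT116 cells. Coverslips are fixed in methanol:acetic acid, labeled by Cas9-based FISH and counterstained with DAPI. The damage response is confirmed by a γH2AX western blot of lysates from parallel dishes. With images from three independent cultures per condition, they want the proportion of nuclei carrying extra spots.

Most people would simply fix as the FISH protocol directs and count spots, and here that is correct.

To see why, trace each signal to its source. A FISH spot requires retained DNA that Cas9 and the probe can reach, which methanol:acetic acid provides. An immunofluorescent γH2AX focus requires a histone to be present when antibody arrives, and that fixative largely extracts histones. When both signals are wanted in one nucleus, cells should be fixed in methanol and stained with both antibodies before the acid. Counts then persist without a crosslinker, though contrast and colocalization can weaken. Reports on that sequence are mixed, so it needs checking against methanol-only coverslips.

In this experiment, γH2AX comes from separate lysates that never encounter the fixative. Nothing scored on the coverslips depends on histone retention, so the order can stay as it is.

For each culture, calculate p = nuclei with extra spots ÷ nuclei scored. Use identical scoring rules, count closely paired sister signals once, and compare p between conditions with cultures as the replicates.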